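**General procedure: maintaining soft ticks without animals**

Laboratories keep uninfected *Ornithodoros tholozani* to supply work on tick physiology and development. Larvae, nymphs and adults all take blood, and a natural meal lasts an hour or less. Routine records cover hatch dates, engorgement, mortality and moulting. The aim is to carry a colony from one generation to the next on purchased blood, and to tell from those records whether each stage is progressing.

Match the feeding method to the life stage. A brief membrane meal for every tick seems natural, but the larvae appear too small to attach, which can halt the colony at its first meal. **Larvae should spend a night immersed in blood**, where most survive and can engorge.

1. Date each hatch and store it in the dark at 25°C and 80% relative humidity. Feed at 14–32 days, the age range known to be workable.
2. Obtain heparinized bovine blood collected within the past week. Require a negative *Borrelia* PCR to avoid introducing infection.
3. Submerge five larvae in 100 µL of blood in a conical 1.5 mL tube, and leave it overnight in a water bath at 35°C. They can then drink without attaching to anything.
4. In the morning, take off the blood. Clean the larvae with three changes of phosphate-buffered saline and dry them on tissue, so that no residue hardens on them.
5. Move engorged larvae to one tube each and return them to storage to moult. Two lid holes, covered inside with breathable tape, provide ventilation. Larvae that remain flat get another meal in a week.
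6. Express engorgement and mortality per larva exposed, and moulting per larva engorged, to show where losses occur.
7. Transfer later stages to Parafilm, through which they can feed. Give five ticks of one stage an hour over 1.5 mL of blood at 37°C. For first-stage nymphs, prick the film with a 23-gauge needle so that they contact blood.
8. To encourage attachment, precoat the ticks' side of the film with lipids extracted from acaricide-free dog hair in 2:1 chloroform and methanol. Evaporate all solvent, and keep one donor for consistency.

Allow roughly 8–18 months per generation. Neither the ideal immersion time nor its effect on later behaviour is known. Start small, record the hours, and expand after the first nymphs emerge.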